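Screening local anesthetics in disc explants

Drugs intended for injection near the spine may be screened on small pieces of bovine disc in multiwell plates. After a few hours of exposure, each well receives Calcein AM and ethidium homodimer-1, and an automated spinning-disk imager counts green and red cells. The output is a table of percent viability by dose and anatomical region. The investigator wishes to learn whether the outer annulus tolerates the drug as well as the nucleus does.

A ratio of stained cells measures viability only if both dyes reach their targets. In outer annulus, even finely cut, calcein can miss living cells while ethidium still labels dead ones. Healthy explants then score a few percent instead of about 90%, mimicking regional drug sensitivity. Therefore, incubate explants in 1 mg/mL Collagenase P for 1 hour at 37°C before staining. Include freshly dissected tissue from each region on the plate, and require roughly 85% viability or better. Killed wells cannot substitute, since they lack green whether or not calcein penetrates.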